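It is easy to read a glowing cell as a successful knockout. Yet with Htr3A-Cre, a tool for deleting genes in mouse interneurons, many reporter-positive cells keep the NMDA receptor currents they should have lost. The reason is unknown, and waiting does not help. A genetic tool's reach has to be measured cell by cell.

**Exercise**

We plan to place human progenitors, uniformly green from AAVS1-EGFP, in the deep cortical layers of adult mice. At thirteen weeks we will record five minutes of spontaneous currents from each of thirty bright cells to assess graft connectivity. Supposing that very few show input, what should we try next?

**Solution**

Fluorescence is again standing in for an unverified fact. Unrecognised exceptions weaken the knockout's apparent effect, and could weaken the graft's apparent performance. This time they lie outside the labelled group, so subdividing existing recordings cannot recover them.

Grafted human progenitors can lose reporter expression as they become neurons, even at AAVS1. The best-connected cells may thus be invisible, although that bias remains unproven.

Before extending survival times, select neurons positive for human nuclear antigen and NeuN with the green channel off, then score native EGFP. If many are dim or dark, patch such cells, fill them with red dye and confirm their origin. Compare their input with that of bright cells before judging the graft.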